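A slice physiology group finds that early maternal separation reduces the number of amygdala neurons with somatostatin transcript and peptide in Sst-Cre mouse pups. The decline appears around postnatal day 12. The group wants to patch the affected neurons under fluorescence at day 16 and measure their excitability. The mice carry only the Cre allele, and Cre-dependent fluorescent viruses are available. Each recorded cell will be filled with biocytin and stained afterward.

**1. Could a virus given at day 12 light up neurons in which somatostatin is already undetectable?**

Yes, it could. Recombination depends on Cre protein, which may survive after transcription stops or be replenished by undetectable transcription. Judging access from somatostatin staining could make the group abandon a feasible experiment or spend months on a reporter cross. However, the evidence comes from small groups of neonatal mice with other drivers, so this line needs its own check.

**2. What should be done before recording?**

First, measure specificity in age-matched controls as the fraction of Cre-positive cells expressing somatostatin.

Next comes the deciding step. Stain separated and control pups at day 12 for Cre with the peptide, and separately for Cre with the transcript. For each pup, divide Cre-positive, somatostatin-negative cells by all Cre-positive cells. A higher fraction after separation, with stable total Cre counts, indicates that the affected neurons are accessible. Repeat at neighboring ages to find the window. If Cre has disappeared, inject earlier or use a permanent lineage label.

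Inject within the window using a herpes simplex vector, which labels in about three days. AAV would probably be far from its peak at day 16.

**3. Which cells belong in the analysis, and how is the labeling checked?**

Every fluorescent cell is eligible, because the population consists of transduced cells with enough Cre between injection and slicing. Classify cells afterward by somatostatin and transmitter phenotype. Rejecting the negative ones would remove the very neurons of interest, although the final stain cannot date their loss relative to injection.

Test leak in Cre-negative pups, and assess death with apoptosis staining and total neuron counts. In fixed tissue, subtract the control count of labeled, somatostatin-negative cells from the treated count and divide by labeling efficiency. If this falls short of the drop in somatostatin-positive cells in the same region, some affected neurons probably escaped labeling.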